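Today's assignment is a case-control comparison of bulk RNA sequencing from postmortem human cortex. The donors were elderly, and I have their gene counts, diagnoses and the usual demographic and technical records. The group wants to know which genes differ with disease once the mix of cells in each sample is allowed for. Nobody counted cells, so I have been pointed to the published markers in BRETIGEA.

My first decision is which cell types I can actually measure. My default is neurons, astrocytes, microglia, oligodendrocytes and endothelial cells. The sixth list, for oligodendrocyte progenitors, shares so little signal in this tissue that its score depends on which genes I happen to pick. The software will print it regardless.

I need two checks before settling this. One is the median Pearson correlation over all pairs of a type's top 100 markers. As a loose guide, 0.4 upward is usable, while progenitors tend to sit near 0.1. The other is agreement among 100 estimates made from random subsets, each using 50 of the top 500 markers (25 of the top 250 for progenitors). Nested lists won't do, because their shared genes inflate agreement.

I'll drop whatever fails both and score the remainder by BRETIGEA's SVD method. Those scores join diagnosis, batch, RNA integrity, age and sex in a model of expression with no earlier covariate correction. How much a progenitor term would distort the results is unknown, but I can refit with it to see.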